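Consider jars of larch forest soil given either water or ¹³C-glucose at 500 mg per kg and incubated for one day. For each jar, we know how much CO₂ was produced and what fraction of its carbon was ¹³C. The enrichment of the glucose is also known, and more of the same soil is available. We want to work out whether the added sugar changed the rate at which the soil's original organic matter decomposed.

Respired carbon mixes two sources. Balancing atom% ¹³C, A, gives:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

This counts only respiration. Microbes burning glucose while degrading organic matter for nitrogen can lower it even as ammonium production multiplies, so we must also measure that production, p.

The ammonium pool M obeys dM/dt = p − c, where c is consumption. Concentrations alone therefore cannot yield p. Mix ¹⁵NH₄Cl (3 mg N per kg, 99 atom%) into parallel jars of both treatments, extract with KCl at 0, 4 and 24 hours, and measure M and its ¹⁵N atom% excess, E.

Consumption removes both isotopes proportionally, whereas production dilutes the label, so dE/dt = −pE/M. Assume constant rates and no returning label, which limits the assay to about a day. Integration gives:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For constant M, p = (M/t) × ln(E₀/Eₜ).

Take amended minus control for each flux. Matching signs strengthen the inference about decomposition. Falling native CO₂ with rising p shows decoupling and cannot establish slowing. Because p also includes microbial turnover, it suggests acceleration without proving it.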